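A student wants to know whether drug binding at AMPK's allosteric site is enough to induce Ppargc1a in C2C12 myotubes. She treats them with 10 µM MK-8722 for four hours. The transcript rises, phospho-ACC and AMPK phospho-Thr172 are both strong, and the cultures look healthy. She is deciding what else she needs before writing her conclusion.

**1. Most people would try an AMPK knockout first. Would that settle it?**

No. At 10 µM, MK-8722 can impair respiration and activate AMPK through AMP. Knockout removes both routes.

**2. What should she do instead?**

She should titrate from 0.1 to 10 µM under her own conditions, then remeasure the transcript at the lowest dose giving strong ACC and raptor phosphorylation with Thr172 near baseline, probably 1 µM or less.

**3. Is her strong Thr172 band reassuring?**

No. It warns of energy stress, although protection from phosphatases can also raise it.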